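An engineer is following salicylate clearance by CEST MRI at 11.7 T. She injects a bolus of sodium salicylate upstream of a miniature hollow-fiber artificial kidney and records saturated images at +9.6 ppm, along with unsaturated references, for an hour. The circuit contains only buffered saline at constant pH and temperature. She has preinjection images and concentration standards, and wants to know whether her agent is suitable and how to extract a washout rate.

Begin with the source of the signal. Saturated phenolic protons exchange into water, reducing its signal from M0 to Mz. Define ST = 1 − Mz/M0. For small effects, the increase over baseline is ΔST ≈ aC, where C is local salicylate concentration and a is the slope obtained from matched standards.

Now write C = DF, where D is the local concentration of delivered agent in either form and F is the fraction present as salicylate. Sodium salicylate has F = 1. For aspirin, F ≈ 1 − exp(−ht), with hydrolysis rate h. In a mouse, esterases push F toward one within minutes. Differences in D can then dominate, which is apparently why aspirin DL-lysine can outshine salicylate in living kidneys.

This circuit, however, holds only buffered saline. Without esterases, ht stays small over an hour, and there is no albumin binding to alter delivery. Aspirin would merely reduce F, so sodium salicylate is the right agent.

She can therefore calculate C = ΔST/a as usual. After mixing, first-order removal gives C = C0 exp(−kt), and the washout rate k is the negative slope of ln C against time.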